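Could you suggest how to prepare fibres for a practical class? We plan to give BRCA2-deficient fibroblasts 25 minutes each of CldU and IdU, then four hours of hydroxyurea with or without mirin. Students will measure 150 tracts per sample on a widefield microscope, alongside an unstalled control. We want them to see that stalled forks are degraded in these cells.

Your students will be judging loss from a stain that either of two DNA strands can carry. When two copies support one signal, destroying just one can go unnoticed. That appears to happen under RAD52 inhibition, where a surviving nascent strand keeps tracts looking full length until S1 nuclease removes it.

Such concealment needs a survivor, however. BRCA2-deficient cells lose both nascent strands at stalled forks, so the label itself disappears and no digestion is needed to show it.

Use ordinary direct spreading. Harvest the cells, lyse a drop on the slide, tilt to spread, then fix, denature and stain. Have the class measure IdU in dual-labelled fibres, and expect shorter tracts after hydroxyurea, with mirin bringing them back towards the unstalled length.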